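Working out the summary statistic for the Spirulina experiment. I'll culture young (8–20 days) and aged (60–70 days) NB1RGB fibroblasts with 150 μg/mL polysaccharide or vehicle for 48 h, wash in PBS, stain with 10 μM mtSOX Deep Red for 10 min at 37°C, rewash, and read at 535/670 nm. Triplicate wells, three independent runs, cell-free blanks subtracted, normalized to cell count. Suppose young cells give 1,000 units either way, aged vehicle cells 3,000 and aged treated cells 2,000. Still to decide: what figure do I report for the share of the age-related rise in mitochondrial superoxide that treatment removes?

Let's put the two differences on the board. Age adds 3,000 minus 1,000, or 2,000 units, and treatment takes away 1,000. Before dividing, we should ask whether those units mean the same thing in both kinds of cell.

Probe assays like this are generally worked out on healthy, proliferating cultures, where the cells contribute little fluorescence of their own. Aged fibroblasts accumulate lipofuscin, and our cell-free blanks won't subtract it. Suppose it adds an extra amount A to both aged groups. It cancels from the treatment difference, leaving a share of 1,000 divided by (2,000 minus A). To move from 50% to 60%, we would need about 330 units, a third of the entire signal from stained young cells. Lipofuscin has a broad spectrum, but it is brightest with ultraviolet or blue excitation and we are collecting only its tail at 670 nm. A rough allowance of 100 units gives 53%, which tells the same story. Unstained wells would confirm this easily.

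The method also assumes broadly comparable cells, whereas aged fibroblasts tend to be larger and contain more mitochondria. Some of their extra signal may reflect that. It would matter if we claimed superoxide production per mitochondrion, but we are normalizing to cell count, and superoxide from additional mitochondria is a legitimate part of the rise per cell.

So we report 50%, calculated as (3,000 − 2,000)/(3,000 − 1,000), and describe it as removal of half the age-related increase in mitochondrial superoxide signal per cell. The unchanged young cells mean there is no baseline treatment effect to subtract. We calculate the share within each run and give the mean and spread of the three. The alternative figure, 33%, is the reduction in total aged-cell signal and answers a different question.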